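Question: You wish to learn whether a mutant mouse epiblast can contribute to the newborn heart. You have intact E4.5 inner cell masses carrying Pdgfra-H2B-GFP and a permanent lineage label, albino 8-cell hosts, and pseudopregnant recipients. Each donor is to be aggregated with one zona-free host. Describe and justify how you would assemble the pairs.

Model answer: The graft has two different surfaces, and its partner must wrap it completely. In such a pairing, the first contact can determine what ends up outside. An exposed epithelium may stay exposed, probably because a second polarised sheet cannot advance across it.

Here the graft's epithelium is primitive endoderm, and the wrapping is host trophectoderm. Endoderm that faces outward remains where trophectoderm belongs. These embryos implant but do not reach term, so their loss could be blamed on the mutation.

I would therefore place the endoderm against the blastomeres, with the epiblast pointing away. Keeping the partners apart in M2 with 300 µg/ml phytohaemagglutinin, I would find the GFP layer under fluorescence, turn it towards the host and nudge them together. After rinsing, I would recheck each pair in its KSOM well, then transfer to day-one recipients about 24 hours later.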